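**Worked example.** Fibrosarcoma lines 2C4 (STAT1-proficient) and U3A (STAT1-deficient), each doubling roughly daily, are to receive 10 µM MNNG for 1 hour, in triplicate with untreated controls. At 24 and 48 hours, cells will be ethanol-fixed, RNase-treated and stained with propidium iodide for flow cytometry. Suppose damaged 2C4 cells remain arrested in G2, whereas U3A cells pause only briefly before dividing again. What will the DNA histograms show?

Propidium iodide reports DNA per cell, so arrested G2 cells stay at twice the G1 signal, while cells that divide return to the G1 position. With daily doubling, your time points allow that difference to develop.

The two lines may differ in ploidy or staining, so their peaks need not occupy the same channels. Calling each line's own untreated G1 peak 2N, and excluding doublets, deals with that. The controls will also keep growing and may become crowded by 48 hours, raising their G1 fraction. This would not cancel against sparser treated cultures, but with subconfluent seeding it should be small beside a sustained arrest.

U3A cells dividing with damaged DNA may also die or fail cytokinesis, the latter leaving 4N cells that resemble G2. Most divisions would have to fail to erase the contrast, which is unlikely if the cells resume dividing as you suppose. Collect floating cells so that any death is represented.

Untreated cultures should therefore show a dominant 2N peak, an S-phase plateau and a smaller 4N peak. Treated 2C4 cells should accumulate at 4N by 24 hours and be predominantly there at 48 hours, with depleted G1 and S fractions. Treated U3A cells may show some 4N enrichment at 24 hours, or none if the pause has passed. By 48 hours they should have a substantial 2N peak and S-phase population, resembling their control much more closely, possibly with some sub-G1 material.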